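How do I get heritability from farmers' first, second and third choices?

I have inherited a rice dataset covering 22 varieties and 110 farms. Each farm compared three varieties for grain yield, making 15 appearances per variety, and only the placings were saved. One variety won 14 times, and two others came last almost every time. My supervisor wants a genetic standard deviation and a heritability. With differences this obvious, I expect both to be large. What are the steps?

You can do this in two stages, but your genetic standard deviation (SD) may well come out too small. Placings show how far apart varieties are only when the weaker sometimes wins. Your near-unbeaten variety and habitual losers will have extreme means with huge variances. The second stage gives them almost no weight, effectively cutting off both tails.

1. Check replication first. Around 30 farms per variety generally suffice if genetic SD is less than twice residual SD, while more than 100 may be needed above that. You have 15.

2. Fit a Thurstonian model with normal errors, residual variance one and one variety's mean fixed at zero. The means m are then in residual SD units. Plackett-Luce estimates would need rescaling by a factor that varies with conditions.

3. Obtain covariances by inverting the observed information matrix. Choose quasi-variances q to minimize the sum over pairs of [log(qi + qj) − log Var(mi − mj)]².

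4. Graph q against m, and note any variety that always placed first or last, since it has no finite estimate. Some upward curvature is expected. Exploding tails signal underestimation, whatever the convergence message says.

5. Retain the extreme varieties, because dropping them removes real variation too.

6. Use REML to fit mj = intercept + gj + ej, with g random and weights 1/q. Take the square root of the variance of g as the genetic SD.

7. Calculate Cullis heritability, 1 − v/(2 × genetic variance), with v the average prediction error variance of differences between varieties. Expect less than weighed yields would give. Values under about 0.25 are unreliable and may be too high.

8. Simulate yields for your allocation, turn them into placings and repeat both stages, tracking bias and failures. Include true SDs well above your estimate, or you may falsely reassure yourself.

The replication figures come from simulations of a normal trait in one environment and provide no general correction. If your tails explode, give your supervisor the variety order, which usually holds up, and ask for more farms.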